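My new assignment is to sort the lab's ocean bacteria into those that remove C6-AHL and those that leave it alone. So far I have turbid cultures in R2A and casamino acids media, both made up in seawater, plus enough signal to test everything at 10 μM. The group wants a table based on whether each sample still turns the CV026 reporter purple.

I should run the AHL incubation on pelleted cells in phosphate-buffered saline (PBS). Either seawater medium can extinguish the purple response unaided, so spiking the cultures could fill my table with false degraders. For each strain, I will centrifuge 0.5 mL, take off all the medium, and resuspend in an equal volume of PBS containing 10 μM C6-AHL. After a night shaking at 30°C, the supernatants go onto CV026. Nothing enters the table unless the same solution, incubated without cells, produces a clear purple halo.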